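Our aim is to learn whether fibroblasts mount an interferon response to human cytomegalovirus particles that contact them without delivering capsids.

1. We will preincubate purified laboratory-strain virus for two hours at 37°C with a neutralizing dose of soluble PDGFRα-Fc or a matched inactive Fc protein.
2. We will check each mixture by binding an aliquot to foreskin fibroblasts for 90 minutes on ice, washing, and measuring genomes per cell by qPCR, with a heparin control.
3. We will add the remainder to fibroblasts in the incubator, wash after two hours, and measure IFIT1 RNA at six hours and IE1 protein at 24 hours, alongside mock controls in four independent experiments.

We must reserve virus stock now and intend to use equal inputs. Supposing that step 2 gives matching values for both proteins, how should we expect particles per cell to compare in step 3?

Matching values on ice would tell me that the two mixtures attach equally well when entry is prevented. That attachment depends largely on heparan sulfate, and the heparin control should show whether the signal reflects it rather than virus carried through the washes. A match would also argue against the decoy stripping away attachment or causing a large loss of virus during preincubation. Decay during those two hours should affect both mixtures, and the matched Fc protein covers effects of the tag itself.

What I cannot carry over to step 3 is the equality. In the cold, both sets of particles remain on the surface. In the incubator, control virions can engage cellular PDGFRα and enter, after which washing cannot remove them. Virions coated with the decoy lose that route and remain dependent on reversible attachment, so they have more opportunity to detach during incubation or washing. The cold assay therefore switches off the very process that could make the arms diverge.

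Some neutralized particles may be taken up by endocytosis without fusing, and binding to many heparan sulfate chains at once can be quite stable, so the gap could be modest. Still, I expect fewer particles per cell with PDGFRα-Fc after the warm incubation. I am moderately confident of the direction and cannot predict the size.

This matters most if IFIT1 falls. I could not tell whether the cells needed capsid delivery or had simply retained less virus. IE1 would not settle that, because its loss is expected either way. A strong IFIT1 response despite neutralization would be less affected by this ambiguity.

I would not commit the stock on the assumption that equal inputs give equal exposure. I would reserve enough for a severalfold higher input in the neutralized arm, keeping the decoy in neutralizing excess, and first titrate under the actual step 3 conditions, measuring genomes per cell after the two-hour wash. The four experiments can then use the inputs that match in that warm assay.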